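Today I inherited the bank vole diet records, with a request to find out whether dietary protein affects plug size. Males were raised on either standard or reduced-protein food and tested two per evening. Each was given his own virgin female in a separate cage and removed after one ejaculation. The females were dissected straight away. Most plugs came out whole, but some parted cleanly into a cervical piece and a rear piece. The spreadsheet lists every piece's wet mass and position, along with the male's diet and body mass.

A hasty analysis that treated every row as a whole plug would count some males twice and make their plugs look too small. Before adding pieces together, though, I should be sure whose material they are.

Ownership becomes a problem when a female has mated with two males in succession. The cervical piece can then hold protein from both, even if the break looks perfect, and neither male's plug mass can be obtained by weighing. Here, each female was a virgin, met one male and received one ejaculation. The two males tested each evening never shared a partner. Everything recovered from a female therefore belongs to one known male, and I can assign it directly.

My steps are the ordinary ones.

1. I will match each piece to its female and her mate, checking for duplicate entries and inconsistent units.
2. For a whole plug, I will use the recorded weight. For a broken one, plug mass equals cervical mass plus rear mass. The original weights and positions will stay in the file.
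3. I will read the dissection notes for any mention of lost fragments or drying before weighing, since either would make a value too low.
4. With one value per male, I will plot plug mass by diet and against body mass.
5. I will estimate the difference between diets with a linear model, inspect the residuals, and report the difference with its confidence interval. A second model including body mass will show whether the diets differ for males of similar size.

The broken plugs stay in the analysis alongside the whole ones, because marking them as missing would throw away good measurements. These records already measure each male's plug in a single mating, so I have no need for isotope labelling, extra matings or a gland-mass proxy. I can start summing this afternoon.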